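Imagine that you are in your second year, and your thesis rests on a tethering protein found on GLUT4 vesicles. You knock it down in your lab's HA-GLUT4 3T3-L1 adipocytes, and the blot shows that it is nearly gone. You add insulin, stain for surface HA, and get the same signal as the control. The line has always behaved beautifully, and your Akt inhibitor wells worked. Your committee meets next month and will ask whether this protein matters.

Repeat the knockdown in the parental cells, and stain their own GLUT4 with an antibody to its outer surface. Until you do, all you can tell your committee is that the tagged protein was unaffected.

Why aren't your inhibitor wells enough? They show that the reporter notices an abrupt block in signalling. Losing a trafficking protein over several days is a different challenge, and a reporter can be largely blind to it. Even matched expression means you have doubled the cell's GLUT4. We don't know whether that, the tag, the promoter or the normalisation is responsible, and the evidence comes from a single line, so test yours.

Take ten or so known regulators, such as Rab10 and Stx16, and deplete them equally in both lines. Divide each surface signal by its non-targeting control. Plot parental responses horizontally and reporter responses vertically. You hope for a slope near one, with no more scatter than your replicates show.

Now draw that plot for endogenous transferrin receptor. If it follows the diagonal while GLUT4 lies flat, your knockdowns worked and your reporter missed them. If both lie flat, troubleshoot transfection and noise first.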